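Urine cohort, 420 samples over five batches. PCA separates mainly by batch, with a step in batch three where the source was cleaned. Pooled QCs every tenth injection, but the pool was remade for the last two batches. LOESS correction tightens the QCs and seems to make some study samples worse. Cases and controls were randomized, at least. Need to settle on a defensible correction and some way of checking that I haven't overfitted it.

I'd correct drift within batches, then align batches on study-sample medians, which your randomization justifies. The two pools can't share a reference level, and LOESS is probably smoothing across the step or chasing QC noise.

- Split batch three at the cleaning, giving six segments.
- With so few QCs per segment, fit a robust line per feature on log intensities, only where it improves leave-one-out QC error.
- Median-center each segment, then apply probabilistic quotient normalization for urine dilution. ComBat is an alternative if variances still differ.

Judge overfitting on held-out QCs and any replicated study samples, since fitted QCs always tighten. Run-order trends should shrink without study-sample variance rising. Fix the method before testing case status, then check that hits hold in uncorrected data with segment as a covariate.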